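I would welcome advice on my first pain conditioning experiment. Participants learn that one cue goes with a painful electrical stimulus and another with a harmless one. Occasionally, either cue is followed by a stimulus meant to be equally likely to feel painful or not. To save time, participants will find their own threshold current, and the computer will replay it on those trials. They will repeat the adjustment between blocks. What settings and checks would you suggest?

Plan on delivering less than they select. Replayed outside their control and among painful trials, a self-adjusted threshold tends to become plainly painful, however often they readjust it.

Begin with a scale from −50 for no sensation to +50 for the worst imaginable pain, with pain starting above zero. Present a neutral cue resembling your real ones while they tune five pulses to −5 or less. Keep that current, assigning one pulse to harmless trials, seven to painful trials and no more than three to ambiguous trials.

Put most of your effort into a full rehearsal with unpredictable computer delivery, because even this weakened stimulus may hurt on three trials out of four. You want about 50% averaged across cues. If you get substantially more, rehearse again with two pulses or a −10 target, extending the painful train if needed. Those extra reductions are untried, and evidence beyond healthy young adults is lacking.

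Retain the between-block adjustments, but log ratings and the share of painful reports beside the currents. Higher currents can look like habituation while pain actually grows, which suggests overcorrection. Finally, give both cues the same ambiguous stimulus and measure learning by comparing them within each person.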